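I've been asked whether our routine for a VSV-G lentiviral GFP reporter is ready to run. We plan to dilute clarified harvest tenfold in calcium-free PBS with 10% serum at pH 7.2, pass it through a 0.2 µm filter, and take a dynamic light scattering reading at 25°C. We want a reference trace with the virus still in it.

The filter step assumes that each object is one virion. Wherever individuals merge, they get treated as fewer, larger things. Neuroscientists who group neural responses to count the variables encoded can find too few, probably in part because neighbouring groups blend. Here, clusters would stay on the membrane, and my trace would miss much of the virus.

That does happen when serum is scarce relative to virus: the vector self-aggregates near 400-500 nm, even in neutral, calcium-free buffer. But tenfold dilution into 10% serum gives each virion plenty, which is the condition that disperses it. Dispersed vector keeps its signal through this filter. I'll run the routine as written, expecting particles near 60-100 nm, overlapping the serum's own, and free protein near 10 nm.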